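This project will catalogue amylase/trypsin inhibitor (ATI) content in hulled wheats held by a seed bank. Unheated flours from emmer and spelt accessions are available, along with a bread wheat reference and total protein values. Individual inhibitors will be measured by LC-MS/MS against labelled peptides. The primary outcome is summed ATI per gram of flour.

We will extract each 50 mg sample twice with 50 mM ammonium bicarbonate (0.5 mL, pH 7.8, 30 minutes, room temperature) and vacuum-dry the pooled extracts before reduction, alkylation and digestion.

Hot propanol/Tris/DTT with acetone precipitation is expected to give lower sums despite recovering nearly all protein. It tends to miss part of the 0.19, 0.53 and WASI without recovering more CM types, which could distort differences between species. Because evidence across laboratories is inconsistent, we will first compare both workflows for every inhibitor in replicate flours of each species.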